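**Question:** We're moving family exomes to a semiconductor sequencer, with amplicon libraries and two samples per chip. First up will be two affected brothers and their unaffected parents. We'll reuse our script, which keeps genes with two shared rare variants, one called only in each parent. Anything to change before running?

**Best answer:** Nobody sees what that script rejects. When a gate is shaped around the ideal example, valid but irregular ones get shut out. In computational drug screening, accepting only receptor models that reproduce a ligand's crystal pose can similarly throw away the best performer.

Your irregular case is an inherited allele that goes uncalled in the parent. Semiconductor instruments struggle with homopolymers, so I'd suspect losses there, leaving a solvable family unsolved.

Have the script start with every gene where the brothers share two rare heterozygous coding or splice-region variants, and use the parents to order and phase that list. Count well-supported variants called in neither parent, inside and outside repeats, to gauge your platform. Inspect parental reads before dropping any, check unrelated samples for the same signal, and confirm survivors by Sanger sequencing.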